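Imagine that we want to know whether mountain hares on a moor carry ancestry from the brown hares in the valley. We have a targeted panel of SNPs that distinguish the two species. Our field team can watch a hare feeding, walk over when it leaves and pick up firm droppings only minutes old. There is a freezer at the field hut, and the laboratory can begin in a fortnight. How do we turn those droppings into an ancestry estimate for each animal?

Most of you would freeze the droppings and cut off the outer layer later. You would be right about where the hare's cells are, but you could still lose most of your markers.

So collect those cells while you are on the moor. Drop one pellet into a roomy tube containing the volume of lysis buffer your kit starts with. Cap it and shake, keeping the pellet whole. Merely letting it sit does little good. Now take the pellet out, because the liquid is your sample. Keep it cold, get it to −20°C quickly and keep it frozen until you extract it, within the month.

Why does this help? Probably because you sample the entire surface while leaving most plant matter and inhibitors behind, although that explanation is unproven. Our confidence also comes from koalas, so try it on hares before committing a season. Divide uncalled loci by panel loci for each sample, and see whether two pellets from one hare give matching genotypes. Then you can estimate ancestry.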